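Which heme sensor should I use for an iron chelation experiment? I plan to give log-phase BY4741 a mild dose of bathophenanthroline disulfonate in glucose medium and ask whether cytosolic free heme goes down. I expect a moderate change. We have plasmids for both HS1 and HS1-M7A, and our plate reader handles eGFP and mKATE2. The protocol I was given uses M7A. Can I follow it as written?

Yes, go ahead with HS1-M7A. It suits a moderate change in either direction in your strain.

M7A runs into trouble in yeast with functional Hap1, such as W303 or S288C with HAP1 repaired. Those cells hold much less free heme, so M7A often starts near empty and cannot show a decrease. You are using BY4741, which carries the S288C transposon insertion that partly disables Hap1. This is the background on which the standard advice was built. Expect M7A to be roughly 25-60% occupied, while HS1 will be close to saturation and could hide a modest drop.

The ordinary procedure applies.

1. Note the strain and its defective HAP1 allele in your records, and use the same stock for treated and control cultures.
2. Obtain your own calibration limits. Use heme-depleted cells for R_empty and permeabilized, hemin-saturated cells for R_full.
3. Read untreated replicates in log phase. Since you own both plasmids, include HS1 once, and confirm that M7A has the range that more clearly exceeds the scatter between cultures. The figures above are planning guides for growth on glucose.
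4. Grow cultures with and without chelator, and read them at the same growth stage. Subtract the fluorescence of cells lacking the sensor, then divide eGFP by mKATE2 to get R.
5. Calculate occupancy as (R − R_empty)/(R_full − R_empty). A reproducible fall relative to the control means that cytosolic free heme has decreased.
6. If a reading is surprisingly high, consider peroxide and check catalase activity, because peroxide mobilizes heme.

Present the result as percent occupancy, since a concentration depends on the affinity and heme oxidation state you assume. If you also want to say that the cells contain less heme overall, run a separate total heme assay, because the free and total pools need not move together.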